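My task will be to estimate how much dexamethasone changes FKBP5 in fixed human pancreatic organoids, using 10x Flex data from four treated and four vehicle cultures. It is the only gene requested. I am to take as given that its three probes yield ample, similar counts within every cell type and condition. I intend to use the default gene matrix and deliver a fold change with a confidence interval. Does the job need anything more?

I would hesitate over a Flex sum if it might be hiding one probe that supplies nearly all the counts. That does occur in pancreatic organoids, and it can make a lone measurement pass for agreement among three. I would then want each probe's fold change, with another assay if they conflicted or the weak ones were unreadable. I would also want independent evidence if I were ranking FKBP5 against a different gene.

Here, though, the three probes contribute about equally in every cell type and in both conditions, with plenty of counts. They must therefore track the treatment together, and no probe dominates. None would fall below 20% of the best probe's mean, so filtering would remove nothing. Averaging would just divide this gene's sum by three, leaving its treated-to-vehicle ratio unchanged and giving me fractions that my count model doesn't accept.

I am comparing one gene with itself, so the usual route is right. I'll pool the default counts by cell type and culture, fit the model with library-size normalization, and report the fold change and its interval.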